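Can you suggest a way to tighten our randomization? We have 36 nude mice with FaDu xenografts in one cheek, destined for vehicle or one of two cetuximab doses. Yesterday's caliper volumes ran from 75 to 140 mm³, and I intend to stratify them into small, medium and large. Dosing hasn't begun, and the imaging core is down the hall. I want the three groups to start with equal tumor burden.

Most people would measure again, average the readings and sort the mice. That yields steadier numbers without a trustworthy ranking. At this size the tumor lies inside cheek muscle, which the calipers count too, so your medium stratum could include nearly tumor-free animals.

Ask the core for noncontrast cone-beam CT at 0.2 mm voxels. Have software straighten each head using teeth and bone, register it to its reflection, and subtract the uninjected side. It should then filter the excess-thickness map and total the volume, allowing for voxels resized by warping. Review the overlays and confirm that the tumors are one-sided.

Support for this comes from few models, so establish your own limits by rescanning repositioned mice and measuring tumor-free cheeks blind with both tools. Enroll animals comfortably above the imaging floor and rescan error, even if that means waiting. Sort them by CT volume and randomize within successive trios. Any fold-change must also come from scans.

If the core is unavailable, randomize everyone on a preset day, without strata, and compare later absolute volumes.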